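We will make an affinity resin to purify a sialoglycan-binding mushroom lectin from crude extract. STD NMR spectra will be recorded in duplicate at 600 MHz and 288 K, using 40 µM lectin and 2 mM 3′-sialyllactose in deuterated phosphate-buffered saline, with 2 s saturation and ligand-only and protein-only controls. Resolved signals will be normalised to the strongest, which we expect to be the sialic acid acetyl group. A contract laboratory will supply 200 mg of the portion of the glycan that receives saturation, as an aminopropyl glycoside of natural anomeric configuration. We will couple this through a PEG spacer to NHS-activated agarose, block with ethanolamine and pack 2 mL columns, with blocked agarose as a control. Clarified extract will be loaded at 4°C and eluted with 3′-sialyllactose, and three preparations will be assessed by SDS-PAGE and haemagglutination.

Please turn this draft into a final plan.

The NMR conditions look reasonable. A fiftyfold ligand excess suits a weakly binding lectin, and the two controls cover direct irradiation and protein background. Very slow exchange could suppress the signal, but that would be evident before anything was ordered. The coupling chemistry is also sound, with the spacer reducing steric obstruction and blocked agarose revealing proteins that stick to the matrix.

My concern is the step from the saturation map to the synthesis order. STD reports which protons lie near the protein while the intact ligand is bound. It does not show that the fragment carrying them will bind alone. A strong acetyl signal and weak lactose signals could lead you to order a simple sialoside, yet galactose might supply essential hydrogen bonds through hydroxyls that are invisible in D2O, or hold the sialic acid in the right orientation. Differences in relaxation over 2 s of saturation also distort relative intensities, and overlap will remove many galactose and glucose protons from the map altogether.

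Sialic acid alone might suffice, especially on a dense resin with a multivalent lectin, but nothing in the draft establishes that. You risk buying 200 mg of a compound that lets the lectin flow through. The intact trisaccharide is the ligand whose binding you will actually have observed, and attachment through glucose mimics how it is naturally presented. Separately, the sialyllactose used for elution will probably inhibit haemagglutination, making a successful preparation appear inactive.

For the final plan, record the STD spectra to confirm binding, then order the whole of 3′-sialyllactose as its β-aminopropyl glycoside, whichever portion receives most saturation. Couple, block, load and elute as drafted. Dialyse the eluates thoroughly to remove the sugar, and then assess the three preparations by SDS-PAGE and haemagglutination.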